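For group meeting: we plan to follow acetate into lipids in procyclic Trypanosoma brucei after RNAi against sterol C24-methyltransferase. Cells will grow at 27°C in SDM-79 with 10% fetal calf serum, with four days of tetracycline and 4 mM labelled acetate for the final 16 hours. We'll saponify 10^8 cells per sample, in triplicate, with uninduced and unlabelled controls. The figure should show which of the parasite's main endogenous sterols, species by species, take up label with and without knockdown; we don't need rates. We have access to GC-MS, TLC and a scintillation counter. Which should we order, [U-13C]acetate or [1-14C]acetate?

Our figure has to assign label to individual sterols, so we should first ask what each instrument can separate. Ordinary TLC puts most of the parasite's sterols in one band, together with cholesterol taken from the serum. Knockdown should replace ergostane-type sterols with cholestane-type ones, and those would land in much the same place. Scintillation counting could therefore give similar totals despite a completely changed composition. GC-MS separates the species and reports label in each, provided the carbon-13 signal is large enough.

We are unlikely to run short of material. From 10^8 cells we can expect micrograms of sterol, while a good spectrum takes nanograms, leaving room for species at a few percent of the total. Timing also looks adequate, because sixteen hours is about one doubling. Around half the endogenous sterol should be new, and even a substantially slowed knockdown culture should make a useful fraction.

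Dilution is the strongest argument for radioactivity. Procyclics feed leucine into sterol synthesis, and they make unlabelled acetate from the glucose and threonine in SDM-79. Still, 4 mM is a substantial supply, comparable with the medium's threonine, and each sterol offers about ten places for an intact acetate pair. Suppose only 2% of those units came from our label. Nearly a fifth of new molecules would carry a heavy pair, or about a tenth of the whole pool. That would roughly double the natural signal two mass units above the molecular ion, which our unlabelled controls will let us see comfortably.

We could also mistake a heavy sterol for a relative with one fewer double bond, since that too adds two mass units. Retention times will distinguish most such pairs, and the unlabelled spectra will expose any remaining overlap.

We should order [U-13C]acetate and read the samples by GC-MS as designed. Trace intermediates may be too faint to call, but we can be fairly confident of seeing incorporation into the main species we want to plot.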